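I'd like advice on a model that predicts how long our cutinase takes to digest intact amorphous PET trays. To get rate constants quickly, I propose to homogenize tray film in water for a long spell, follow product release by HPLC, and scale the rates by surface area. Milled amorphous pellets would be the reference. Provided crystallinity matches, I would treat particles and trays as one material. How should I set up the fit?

Check the one-material assumption before fitting, because your area scaling depends on it. Extended wet homogenization leaves amorphous film with less mobile amorphous fraction (MAF) and more rigid amorphous fraction (RAF), even though its crystallinity is not significantly different.

1. Put intact tray and dried particles through differential scanning calorimetry with a heat-capacity calibration. Keep the first heating, as later ones no longer reflect the grinding.
2. Read the heat-capacity jump at the glass transition. It arises from MAF only, and MAF equals that jump divided by 0.405 J/(g·K).
3. Obtain crystallinity from the melting and cold-crystallization enthalpies as (ΔHm − |ΔHcc|)/(140 J/g). RAF is whatever MAF and crystallinity leave out of one.
4. Pre-freeze the reference pellets in liquid nitrogen, mill them, and make the same comparison with whole pellets.

A reduced jump with steady crystallinity means your constants belong to a physically different substrate. It is not established that the shift slows digestion of homogenized film, so don't turn RAF into a correction factor. If the fractions differ, list them with the particle rates and fit your tray model to measurements on intact tray pieces.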